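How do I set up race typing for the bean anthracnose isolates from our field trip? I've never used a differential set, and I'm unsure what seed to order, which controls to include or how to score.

Use the standard 12 bean differentials, requested from CIAT or the USDA collection at Pullman. Allow a generation to multiply them. Each has a binary value: Michelite (1), Michigan Dark Red Kidney (2), Perry Marrow (4), Cornell 49-242 (8), Widusa (16), Kaboon (32), Mexico 222 (64), PI 207262 (128), TO (256), TU (512), AB 136 (1024) and G 2333 (2048).

- Start with single-spore cultures, since field isolates can be mixtures. Grow them on sterilised green bean pods at 22°C for about ten days.
- Raise ten seedlings per differential per isolate. Include a susceptible local cultivar, water-sprayed plants and, if available, an isolate of known race. G 2333 usually serves as the resistant check.
- Spray both sides of the newly expanded primary leaves with 1.2 million conidia per mL in 0.01% Tween 20, keeping isolates apart.
- Hold plants above 95% humidity for 48 to 72 hours. Stay at 20 to 22°C throughout, because heat suppresses symptoms.
- Score after seven to ten days on the 1 to 9 scale. Scores of 1 to 3 (at most a few small vein lesions) are resistant, and 4 to 9 susceptible.

Add the values of the susceptible differentials to name the race, so an isolate attacking only Michelite and Mexico 222 is race 65. Confirm with a second run, and store isolates early on dried filter paper at minus 20°C.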